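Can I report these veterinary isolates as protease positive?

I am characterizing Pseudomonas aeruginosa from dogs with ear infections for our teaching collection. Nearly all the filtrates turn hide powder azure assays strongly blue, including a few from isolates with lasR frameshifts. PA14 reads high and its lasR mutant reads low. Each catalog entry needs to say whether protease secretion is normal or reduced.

Hold off, because hide powder can give a normal result for a deficient lasR mutant, and PA14 cannot validate it for unrelated strains. Adjust your filtrates to equal culture density, then measure casein clearing on milk agar and dye release from Elastin-Congo Red. Without looking at genotypes, set thresholds between proficient and deficient controls. Enter "reduced" when both are low, however blue the hide tube was, and "normal" when both are retained. Repeat any splits. The supporting evidence is slim and may not extend to canine isolates, so compare the substrates side by side.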